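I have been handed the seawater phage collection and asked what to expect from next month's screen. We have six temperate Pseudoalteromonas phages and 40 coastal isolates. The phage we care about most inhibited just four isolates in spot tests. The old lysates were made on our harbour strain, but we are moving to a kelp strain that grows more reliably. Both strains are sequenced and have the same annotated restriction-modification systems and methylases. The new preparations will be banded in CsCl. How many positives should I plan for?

My first thought is four again, but that count belongs to the phage as produced by the harbour strain. Changing the producer can shift a spot range severalfold, even from about a tenth of a panel to seven tenths. I should allow for anything from four or fewer to the high twenties.

Can the matching annotations narrow that interval? No, because gene lists do not show methylase activity. Each host might methylate the phage DNA differently, changing its protection against restriction. Ordinary sequencing would miss that, and CsCl would not remove it.

So I will plaque-purify each phage, grow it on both hosts and label all twelve stocks separately. I will spot them side by side at equal titre, in triplicate, scoring zones as clear, turbid or absent. For each pair I will calculate Dice similarity, 2c/(a+b), where a and b count the isolates each stock inhibits and c counts those shared. I can attribute differences to phage genotype only between stocks from the same host.

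Doing the other five phages first would improve my forecast. If the kelp strain broadens most of them, I should expect a similar shift for the sixth.

Where paired stocks differ, I will retest after gradient purification to exclude soluble inhibitors, and sequence both for mutations and contaminating prophages. Since concentrated spots can clear without replication, I will also plate dilutions and divide the titre on each isolate by that on a common reference strain to get efficiency of plating. Then I will passage each stock through the other host. If the range follows the latest host, the effect is reversible and non-genetic.

The evidence for such large shifts is thin and includes turbid spots, and isolates lacking the receptor should stay resistant. Methylation remains a suspicion until I compare modifications in the native phage DNA.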